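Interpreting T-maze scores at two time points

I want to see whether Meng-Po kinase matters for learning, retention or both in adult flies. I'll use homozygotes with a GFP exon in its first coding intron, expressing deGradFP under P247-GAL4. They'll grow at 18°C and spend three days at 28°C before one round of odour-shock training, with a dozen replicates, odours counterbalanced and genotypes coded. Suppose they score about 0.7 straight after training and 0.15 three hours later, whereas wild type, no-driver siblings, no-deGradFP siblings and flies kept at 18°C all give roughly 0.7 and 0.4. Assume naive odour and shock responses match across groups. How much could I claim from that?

Because both copies of your kinase carry an internal GFP, the tag itself could impair function. To explain this result, though, it would have to lower three-hour memory without degradation. Your no-driver and no-deGradFP siblings, assuming they are also homozygous, match wild type, as do the uninduced flies. That rules out a meaningful tag effect in this assay. Siblings given the same three days at 28°C likewise exclude warmth alone.

The more relevant limit is what normal immediate performance can show. deGradFP may leave some kinase, P247 covers only part of the mushroom body, and strong training can conceal a modest acquisition defect. These restrict any claim that learning never needs Meng-Po, but they hardly undermine the later deficit: from the same starting score, controls keep about 57% and your experimental flies about 21%.

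You can claim that targeting Meng-Po for degradation in adult P247 mushroom body neurons impairs three-hour memory while sparing immediate learning under this protocol, with normal sensory responses. That supports a role in retention, although it doesn't separate storage from delayed retrieval. To argue more strongly that learning is independent of the kinase, confirm GFP loss in those neurons and show matching immediate scores after weaker training.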